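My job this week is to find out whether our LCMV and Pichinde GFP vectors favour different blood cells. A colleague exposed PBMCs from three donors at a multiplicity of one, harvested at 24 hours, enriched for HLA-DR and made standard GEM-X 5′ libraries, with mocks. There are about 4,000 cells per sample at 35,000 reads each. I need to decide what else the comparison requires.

My first instinct is to remake the libraries with viral primers, since neither virus polyadenylates its RNA. But oligo-dT catches these RNAs anyway, and our depth is adequate. What I actually need is a reference containing each vector's NP, GP, L and Z coding sequences, plus GFP, as annotated genes. I'll run everything against it, mocks included.

Any detected vector gene will make a cell positive. I'll calculate positives over total cells per donor and type, then examine depth-normalized NP within positives, since frequency and load might rank the vectors differently.

I anticipate roughly a third of monocytes, substantial dendritic signal and very few lymphocytes. Clean mocks won't exclude free viral RNA, so I'll also look at exposed lymphocytes and empty droplets before settling the threshold. Rare dendritic subsets will have only dozens of cells, making small differences shaky.

Then I can contrast positive, exposed negative and mock cells within types. Some infections may escape detection, but I'll revisit primers only if counts remain sparse despite clear GFP by flow.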